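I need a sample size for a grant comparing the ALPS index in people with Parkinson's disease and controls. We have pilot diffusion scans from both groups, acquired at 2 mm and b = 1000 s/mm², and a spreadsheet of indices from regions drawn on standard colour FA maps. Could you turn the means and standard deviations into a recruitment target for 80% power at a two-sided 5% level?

Remeasure the pilot before calculating anything. Regions with convincing colour and ordinary FA can harbour transverse fibres that boost Dxx, the index's numerator. Degeneration may leave patients with less of this inflation, so it need not cancel, and both your group difference and your spread could partly describe fibre architecture.

Produce colour maps that hide voxels whose middle-to-smallest eigenvalue ratio, λ2/λ3, is over 1.8. Treat that as an empirical starting point, and lock it once you see known crossings hidden and coherent tracts preserved. Ask someone unaware of diagnosis to redraw 2 × 2 voxel regions in both hemispheres' projection and association bands, beside the ventricle bodies, clear of hidden voxels and lesions.

Then use n ≈ 16 × SD²/Δ² per group, where SD is the pooled standard deviation and Δ is the difference to detect. Show the calculation for both placements, and budget for the larger answer. A shrinking difference may mean anatomy contributed, although this screening can also remove true perivascular signal. Avoid promising reviewers a validated glymphatic measurement.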